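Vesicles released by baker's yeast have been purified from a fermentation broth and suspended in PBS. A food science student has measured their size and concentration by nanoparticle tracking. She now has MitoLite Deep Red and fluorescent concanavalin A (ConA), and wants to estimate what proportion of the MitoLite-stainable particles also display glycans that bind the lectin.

A tracking instrument counts a particle as fluorescent only when its brightness crosses a threshold. With one dye present, the positive fraction is p₁ = F₁/S₁, where F and S are fluorescent and scatter concentrations. With both present, it is p₂ = F₂/S₂. Independent labels would therefore give a retention R = p₂/p₁ near one.

Separate binding targets do not ensure this. Adding ConA with MitoLite can drive MitoLite's R close to zero. A double positive must cross both thresholds, so those counts collapse as well. Since p₂ = R × p₁, the dual-stained tube alone cannot distinguish scarce particles from hidden ones.

Two requirements follow. To keep R high, incubate with MitoLite first, in the dark for a provisional hour, then add ConA without washing for a second hour. To know R, measure matched single stains for both channels. Where loss outstrips replicate variability, delay ConA further or use less.

Only then divide double positives by MitoLite positives. Experience covers few vesicle sources, so she should verify the benefit in yeast by including a simultaneously stained tube.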